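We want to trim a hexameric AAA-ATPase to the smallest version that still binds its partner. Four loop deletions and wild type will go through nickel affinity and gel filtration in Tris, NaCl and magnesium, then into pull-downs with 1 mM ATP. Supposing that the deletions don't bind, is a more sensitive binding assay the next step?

**Best answer:** A new assay would inherit the one recipe that you chose for five different proteins. When candidates have different needs, a common recipe can make a capable one look dead. Screening fungal glutathione transferases only with glutathione does this: it speeds some enzymes' cleavage of a test ester but silences others, probably by competing with the ester.

Your fixed choice comes earlier, in purification buffers that lack nucleotide. If a deletion fares badly there, both assays could agree that a dispensable loop is essential.

In at least one AAA-ATPase, nucleotide during purification decides whether some mutants bind and whether others look normal, and brief ATP exposure afterwards doesn't reset them. So repurify first. Divide each pellet, wild type included, and work with and without 1 mM ADP from lysis through gel filtration. Repeat the pull-downs at matched ATP and ADP concentrations, each against the corresponding wild type. If either preparation binds, count that deletion as capable of binding and state the condition.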